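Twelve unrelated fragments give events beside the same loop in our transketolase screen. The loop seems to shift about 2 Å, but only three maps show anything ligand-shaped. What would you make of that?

My best bet is that the loop switches between two states on its own, and most of those events show protein movement. I would count three candidate binders and nine unexplained shifts. Unrelated compounds producing the same change point to something the crystals or soaks share.

In transketolase, I would first suspect variable occupancy of thiamine diphosphate or its divalent metal, since the cofactor-binding loops depend on them for order. Check whether your loop borders that site, including from the other subunit, and whether the shift tracks cofactor and metal density. If so, keep about 1 to 2 mM fresh ThDP and 5 mM magnesium chloride (or calcium, if that is what you use) in the growth, soak and cryo solutions.

Next comes handling, particularly DMSO, pH or dehydration. The quickest test is to look for the shifted state in your solvent-only and non-hit datasets, then see whether the twelve share a plate, soak time or unit cell. If they do, standardise that step, cluster the datasets by loop state and rerun PanDDA against matched controls, ideally 30 or more per group.

The third possibility is a real pocket that opens on binding, with nine fragments too weak or disordered to see. A whole loop moving can be easier to detect than the fragment responsible. This becomes the best reading if controls never shift, the cofactor is uniformly occupied and the three visible ligands share an interaction.

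For those three, model the bound and ground states together, and check that the density isn't better explained by a displaced side chain, buffer or cryoprotectant. Then resoak all twelve in duplicate at two concentrations, with cofactor present and DMSO blanks alongside. Real binding should give reproducible density that strengthens with dose. If it stays ambiguous, try co-crystallisation, ligand-observed NMR or a brominated analogue for anomalous signal. Leave the other nine without a modelled ligand until then.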